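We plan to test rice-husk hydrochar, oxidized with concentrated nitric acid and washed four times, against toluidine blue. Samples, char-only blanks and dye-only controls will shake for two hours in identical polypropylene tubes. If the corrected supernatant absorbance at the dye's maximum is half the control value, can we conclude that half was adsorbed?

Most people would ask about dye sticking to the plastic, but your controls in identical tubes cover that. My concern is that the sample liquid can acquire ingredients absent from the control, and these can conceal what you measure. DNA repair enzymes, for instance, look weak in crude extracts, probably because other proteins cover their DNA substrate. Here, dissolved char could obscure remaining dye, which you would wrongly score as adsorbed.

Nitric-oxidized biochar can shed material despite repeated washes, apparently binding dissolved dye and moving its band roughly 35 nm redward. Char-only blanks can't compensate. Whether your hydrochar does this needs checking, so don't quote 50% yet. Scan the supernatants, and compare known dye in solid-free leachate with dye in buffer. Report the percentage only if corrected peak position, shape and response are unchanged.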